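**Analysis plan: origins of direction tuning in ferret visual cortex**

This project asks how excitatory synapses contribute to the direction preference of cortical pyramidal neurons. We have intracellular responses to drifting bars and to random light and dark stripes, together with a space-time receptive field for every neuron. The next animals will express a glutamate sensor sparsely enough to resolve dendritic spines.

Each somatic map arises as stripes activate many overlapping inputs whose signals add together. Timing gradients survive as tilt, whereas individual widths and surrounds are obscured. Inputs sharing the same kinetics can nevertheless generate nearly comparable tuning through size, orientation or surround. Our primary measurement will therefore be the full space-time field of each spine.

We will present stripe noise at several orientations until split-half maps agree, averaging onset responses in 20 ms bins. For each spine we will estimate central kinetics, half-maximum width, elongation axis and flank strength, extent and timing. Mixed models will relate these to receptive field position along the preferred axis, with neurons nested in ferrets.

Flashes will help distinguish slow inputs from wide ones, since both prolong motion responses. Moving bars will identify already tuned spines for separate analysis.

We will quantify each property's contribution by making it uniform in a summed-input model. As the rationale is theoretical and unconfirmed in cortex, that model must predict unused motion trials across speeds. Our conclusions will not exclude inhibition.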